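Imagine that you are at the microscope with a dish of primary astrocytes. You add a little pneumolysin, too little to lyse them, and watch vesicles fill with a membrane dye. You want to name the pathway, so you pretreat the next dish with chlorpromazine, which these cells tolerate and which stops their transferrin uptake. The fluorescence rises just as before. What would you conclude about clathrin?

You cannot conclude anything yet, because you never checked whether the cells tolerate both things at once. Chlorpromazine enters membranes, and it can worsen this toxin's damage. It may block uptake at a low toxin dose and seem useless at a higher one. Perhaps dye leaks in, or perhaps repair drives extra uptake. The evidence is thin, and there is no universal threshold.

So prepare four dishes: vehicle, drug, toxin and both. Repeat that set at progressively lower toxin doses. While uptake proceeds, count what fraction of cells stain with propidium iodide, and watch that fourth dish especially. You want stimulated uptake, staining below about five percent, and no added harm from the drug. If you cannot get all three, change drugs.

Now scale each trace to its start, divide by its scaled toxin-free partner, and compare areas within the experiment. The fourth dish's partner is drug alone. Believe in independence only when several unrelated, demonstrably active treatments fail across doses in cells you have shown to be intact.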